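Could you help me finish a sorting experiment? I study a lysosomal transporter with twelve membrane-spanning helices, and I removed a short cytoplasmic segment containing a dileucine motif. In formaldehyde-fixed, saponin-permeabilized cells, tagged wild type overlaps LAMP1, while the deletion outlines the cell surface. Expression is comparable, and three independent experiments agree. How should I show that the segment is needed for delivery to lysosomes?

Use the coverslips you have. I would ask for the organelle's share of fluorescence in live cells if your protein exchanged with the cytosol. Processing can then hide a severe defect by removing unbound protein, even when other mutants look dispersed, or erase true localization. That varies by construct and needs checking individually.

A transporter spanning the membrane twelve times has no such soluble pool. Quantify LAMP1 overlap and surface signal with identical settings, compare across experiments, and report that efficient lysosomal delivery requires the segment if the numbers agree.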